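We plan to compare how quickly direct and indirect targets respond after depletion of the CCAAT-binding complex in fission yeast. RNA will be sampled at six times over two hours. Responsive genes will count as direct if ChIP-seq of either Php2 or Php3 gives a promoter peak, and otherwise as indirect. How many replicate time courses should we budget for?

Before counting replicates, notice that one group is defined by two failures to detect, using a single technique. Tests that can go wrong alike lend each other little support. In flies, RNA interference and somatic CRISPR can both make a dispensable gene seem essential, possibly because each is judged by sickness, which many artifacts produce.

Here both subunits must be crosslinked and immunoprecipitated. In budding yeast, ChIP misses about a third of the related complex's sites, often close to transcription starts. If fission yeast behaves similarly, direct targets will contaminate the indirect group and blur any difference in timing. Extra time courses cannot repair those labels.

Start with three time courses to estimate variance, and reserve money for classification. Scan responsive promoters for CCAAT, including just downstream of the start. Hold genes with a proximal motif but no peak apart as candidate direct targets, leaving only those with neither in the likely indirect group. Check other ChIP datasets, then resolve the remaining candidates by motif mutation or by UV damage footprinting against naked DNA and a deletion strain. Set the final replicate number once the group sizes are known.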